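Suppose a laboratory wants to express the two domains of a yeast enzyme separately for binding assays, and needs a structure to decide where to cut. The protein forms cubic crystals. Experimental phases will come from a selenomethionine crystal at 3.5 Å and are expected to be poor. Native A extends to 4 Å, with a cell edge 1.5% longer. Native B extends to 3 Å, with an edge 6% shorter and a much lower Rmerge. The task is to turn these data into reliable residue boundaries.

Use A to improve the map and B to finish the model. Averaging directly with B is the conventional choice, but it risks leaving nothing to trace. In one two-domain protein with cubic crystals, and possibly others, cross-crystal averaging with a partner 1–2% longer in edge exposes a domain that density modification alone does not. By report, the same procedure with a sharper crystal about 6% shorter produces uninterpretable density.

1. Examine A. Its advantage is established only for data with high multiplicity and strong outer-shell I/σ. An Rmerge twice that of B does not disqualify it.

2. Scale A against the selenomethionine data and confirm that they are non-isomorphous. An isomorphous partner supplies little fresh phase information.

3. Draw a rough molecular mask, assume a starting operator between the cells, and average the selenomethionine map with A.

4. Test the choice for this enzyme by repeating the protocol, with the same mask, using B and then no partner. Compare connectivity. If neither native helps, recheck indexing, hand, mask and starting phases before suspecting domain motion. If either helps, continue with the better map. The remaining steps assume that it comes from A.

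5. Assign the domains. One may still fit poorly, so leave the cut site open for now.

6. Extract each domain's averaged density and use it as a separate molecular replacement model against B. A well-modelled domain is placed confidently by either density or coordinates. For a poorly modelled one, density gives a borderline hit where crude coordinates miss.

7. Try a borderline top hit, with Z about 6, if its rotation and translation put it near the confident solution. Build only if the combined phases make both domains interpretable.

Complete and refine the model against B, and choose the construct ends from the linker traced in that model.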